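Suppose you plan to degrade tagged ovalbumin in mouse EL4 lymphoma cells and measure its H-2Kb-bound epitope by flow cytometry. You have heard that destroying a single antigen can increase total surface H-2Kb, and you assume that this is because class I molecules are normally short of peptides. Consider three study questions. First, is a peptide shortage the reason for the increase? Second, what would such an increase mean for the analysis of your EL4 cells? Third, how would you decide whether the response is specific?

First, limited peptide supply is the likely reason, although the epitope might instead replace weaker peptides and form longer-lived complexes. The rise itself is established in BMC-2 macrophages, where it requires the antigen.

Second, allow for it in EL4 cells too. Dividing by total H-2Kb would shrink the induction by that total's fold increase, so report the total separately and compare undivided epitope staining with vehicle.

Third, let H-2Kb move. Call the response specific if antigen-free cells, cells with untagged ovalbumin and an allotype that does not present the epitope all stay unchanged.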